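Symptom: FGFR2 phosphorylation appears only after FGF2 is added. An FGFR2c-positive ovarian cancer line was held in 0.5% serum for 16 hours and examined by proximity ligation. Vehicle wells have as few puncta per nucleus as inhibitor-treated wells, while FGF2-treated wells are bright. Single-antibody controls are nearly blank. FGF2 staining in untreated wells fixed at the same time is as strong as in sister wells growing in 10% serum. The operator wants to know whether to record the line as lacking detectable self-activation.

Compare the cells' own FGF2 between the two serum conditions first, because this decides whether the negative can be trusted. Overnight starvation can conceal autocrine signaling when cells need serum to make their ligand. Basal phosphorylation then fades, although the receptor still responds to added FGF2. Labs report different effects of starvation in different cells, so check this for each line.

Your sister wells already provide that check. FGF2 staining was preserved after 16 hours, so low serum remains a suitable, cleaner condition and the ordinary reading applies.

Finish the analysis as usual. Divide puncta by nuclei for each well, compare vehicle with inhibitor to assess basal kinase activity, and compare added FGF2 with vehicle to confirm that the assay detects activation. Here the first comparison shows no difference and the second shows a clear response.

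Record the result as "no detectable autocrine FGFR2 activation under these conditions, with cellular FGF2 preserved and receptor responsive to added ligand." Keep the same low-serum protocol for your independent repeats.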